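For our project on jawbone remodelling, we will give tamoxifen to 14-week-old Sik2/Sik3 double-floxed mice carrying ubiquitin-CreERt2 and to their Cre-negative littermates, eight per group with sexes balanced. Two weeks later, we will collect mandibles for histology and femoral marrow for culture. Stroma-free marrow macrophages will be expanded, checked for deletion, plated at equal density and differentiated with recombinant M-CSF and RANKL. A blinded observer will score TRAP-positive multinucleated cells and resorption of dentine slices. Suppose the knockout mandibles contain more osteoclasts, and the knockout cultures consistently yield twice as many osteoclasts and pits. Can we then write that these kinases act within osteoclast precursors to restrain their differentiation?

The claim requires that the culture phenotype arise from loss of the kinases in the precursors themselves. The mandibles cannot establish this, because ubiquitin-CreERt2 deletes throughout the body. Tamoxifen affects bone through estrogen receptors, but both groups receive it, and equal plating and blinded scoring dispose of simple differences in cell number or observer judgment.

The harder issue is what else the induced deletion does during the two weeks before harvest. SIK2 and SIK3 restrain the parathyroid hormone pathway in osteoblasts and osteocytes, so their loss mimics sustained hormone signalling, raising RANKL and driving high bone turnover. The knockout marrow therefore comes from a substantially altered environment, which could enrich it for committed osteoclast progenitors or prime the cells to respond to RANKL.

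Removing stroma ends that exposure without necessarily erasing its effects. Expansion in M-CSF may dilute them, but differences in population composition and chromatin state can persist through a short culture. Equal numbers of macrophages need not contain equal numbers of responsive precursors, and confirming deletion shows only that the genes are lost. Twice as many osteoclasts could thus appear consistently even if the kinases did nothing within this lineage. The doubled pits could simply follow from the doubled cell count.

An intrinsic role is plausible, but the risk of mistaking prior conditioning for it is too substantial to write the sentence from these results. Deletion should instead be induced after isolation, by splitting macrophages from tamoxifen-naive, Cre-positive floxed mice between 4-hydroxytamoxifen and vehicle, then confirming deletion and replating equally before adding RANKL. Because both the drug and activated Cre can alter growth and differentiation, CreERt2 cells without floxed alleles should receive the same treatments. An increase specific to deletion in culture would justify the claim. Until then, the results would show only that global deletion increases mandibular osteoclasts and the osteoclast-forming capacity of marrow macrophages.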